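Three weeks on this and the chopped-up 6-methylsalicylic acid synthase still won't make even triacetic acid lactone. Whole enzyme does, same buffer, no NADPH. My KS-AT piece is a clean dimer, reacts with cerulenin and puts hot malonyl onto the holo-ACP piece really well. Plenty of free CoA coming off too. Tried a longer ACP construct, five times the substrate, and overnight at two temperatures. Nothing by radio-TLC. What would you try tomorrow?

I'd try E. coli holo-ACP alongside your own, and raise the ACP concentration sharply. Your KS cysteine is reactive, but an excised ACP can load well yet fail at condensation, or need far higher concentrations. A naturally free-standing carrier may dock better, though that's uncertain for your synthase. The free CoA may just be hydrolysis, and ACPs can malonylate themselves, so check loading with and without KS-AT.

Try 25, 100 and 400 µM of each holo-ACP with 5 to 10 µM KS-AT, acetyl-CoA and excess malonyl-CoA, topped up hourly. Run whole enzyme alongside. Cerulenin-sensitive product with only E. coli ACP implicates your ACP piece. Treat half of each sample with mild base before acidifying and extracting, since product appearing only then means release is stalled.

In parallel, test hot acetyl-CoA with and without cerulenin. No cerulenin-sensitive labelling of KS-AT suggests failed priming, which a few millimolar acetyl-SNAC or Sfp-loaded acetyl-ACP may bypass.

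If it primes but won't extend with either carrier, suspect the KS-AT piece too. Add back the missing middle domains or retether the ACP, as docking may depend on them.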